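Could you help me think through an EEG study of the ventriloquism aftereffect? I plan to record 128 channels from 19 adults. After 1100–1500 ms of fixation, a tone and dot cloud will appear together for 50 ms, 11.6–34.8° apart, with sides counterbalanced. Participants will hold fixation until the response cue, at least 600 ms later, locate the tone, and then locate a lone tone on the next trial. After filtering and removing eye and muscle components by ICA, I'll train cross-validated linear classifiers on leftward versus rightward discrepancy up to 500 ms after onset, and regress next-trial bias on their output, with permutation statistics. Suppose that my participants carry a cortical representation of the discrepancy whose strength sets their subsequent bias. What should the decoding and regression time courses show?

My first thought is that gaze could follow the dots and give the classifier an ocular signal. To explain the result, that signal would have to survive both enforced fixation and ICA. The flash is over before a saccade could begin, the response cue comes after the analysis window, and 128 channels separate horizontal eye activity well. Small residuals are possible, mainly after roughly 200 ms, but I doubt they would dominate. Lateral frontal patterns would give them away.

I also wonder whether classifier output could predict bias merely because both follow the physical discrepancy. That would contribute to a simple regression, so I would include signed discrepancy as a covariate before claiming that neural strength matters. Under your supposition, a trial-by-trial relationship should survive, although it will be smaller. Some early decoding may also reflect dot position alone.

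I therefore expect decoding to sit at chance before onset, rise at roughly 100 ms, peak at roughly 150 to 300 ms, and remain above chance for much of the window. The regression should be near zero at baseline and then turn positive over an overlapping, probably narrower period, with stronger rightward evidence predicting a more rightward next response. It will be weaker and noisier than the decoding, because single-trial EEG and localization are both variable.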